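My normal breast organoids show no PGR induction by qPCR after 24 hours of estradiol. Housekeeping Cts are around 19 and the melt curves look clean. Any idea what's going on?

Most likely the organoids have lost estrogen receptor expression, which is common with passaging in standard organoid medium. Your controls argue against bad cDNA, but don't establish responsiveness.

Run ESR1, GREB1, TFF1 and H19 on the same cDNA, and stain for the receptor. If it is scarce, use fresh tissue fragments or the earliest passage available. Estradiol usually induces PGR, but 24 hours may just be too early, so try 72 hours and day seven. H19 and ESR1 can rise while PGR and TFF1 stay flat, though this varies between labs, so check all five before rejecting the culture.

If PGR is already high in vehicle, suspect background estrogen. Give them three days without phenol red or unstripped serum, with reduced EGF, then add fresh 10 nM estradiol. A fulvestrant arm should lower that baseline if it is estrogen-driven.

Include hormone-deprived T47D or MCF7 cells next time to check both your estradiol stock and primers.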